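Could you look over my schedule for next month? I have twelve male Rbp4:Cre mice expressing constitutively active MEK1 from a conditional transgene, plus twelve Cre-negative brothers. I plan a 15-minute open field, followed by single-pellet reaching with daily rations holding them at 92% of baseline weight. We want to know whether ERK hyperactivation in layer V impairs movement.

Drop the rations. Rbp4:Cre is active in liver too, so these mutants develop enlarged livers, and they can fall ill or die even above 90% of baseline weight.

Remove chow from both groups for only 2-4 hours before a single daily 5-minute reaching session, feeding freely otherwise. Start at two hours, using sucrose pellets they have sampled for a week. Check body condition daily, and if anyone sickens, stop fasting and call your veterinarian.

Should mutants cover less ground, report that as possibly systemic. Assigning it to layer V requires activating MEK1 in brain alone.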